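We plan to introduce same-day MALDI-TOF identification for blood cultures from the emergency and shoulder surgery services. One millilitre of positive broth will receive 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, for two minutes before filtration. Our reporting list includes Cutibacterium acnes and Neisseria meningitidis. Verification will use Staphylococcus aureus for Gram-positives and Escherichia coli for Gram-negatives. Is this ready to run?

Review. The proposal relies on a selective digestion, and lets two representatives vouch for everything else exposed to it. Digestions are rarely perfectly selective. Their most vulnerable bystanders go first, while hardy controls continue to look fine. Immunologists meet this when warm, prolonged Accutase treatment, meant only to detach macrophages, dims the surface marker CD11b, probably by cutting it.

Here the intended casualties are blood cells, and the bystanders are bacteria. Both verification species usually come through well, so the method could pass and then undercount other organisms on your list.

Specifically, this treatment can abolish identification of C. acnes, thick wall notwithstanding, and often defeats that of N. meningitidis. The reported explanation is lysis followed by loss during filtering. The evidence is thin and other laboratories' results are mixed, so please check locally before launch. Test every important species in seeded bottles containing blood, with E. coli alongside, and confirm that its colonies identify. Report agreement with subculture species by species. Keep subculturing untreated broth, anaerobically for C. acnes, and do not let one Gram-positive stand for another.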